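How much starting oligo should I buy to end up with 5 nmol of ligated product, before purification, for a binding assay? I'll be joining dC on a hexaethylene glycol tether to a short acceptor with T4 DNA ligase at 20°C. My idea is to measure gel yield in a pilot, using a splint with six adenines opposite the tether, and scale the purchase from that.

Fix the splint before budgeting, or you will greatly overbuy. With six adenines you get around 10- to 40-fold less product than with six thymidines, so the pilot would mostly reflect a poor spacer.

Use two unpaired thymidines, keep ligase just above substrate (4 µM against 3.3 µM), limit ATP to 33 µM and incubate for six hours. Check specificity with a mismatched splint. Expect roughly 90% conversion, which makes the requirement 5 divided by 0.9. Buy about 5.6 nmol, plus an allowance for handling.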